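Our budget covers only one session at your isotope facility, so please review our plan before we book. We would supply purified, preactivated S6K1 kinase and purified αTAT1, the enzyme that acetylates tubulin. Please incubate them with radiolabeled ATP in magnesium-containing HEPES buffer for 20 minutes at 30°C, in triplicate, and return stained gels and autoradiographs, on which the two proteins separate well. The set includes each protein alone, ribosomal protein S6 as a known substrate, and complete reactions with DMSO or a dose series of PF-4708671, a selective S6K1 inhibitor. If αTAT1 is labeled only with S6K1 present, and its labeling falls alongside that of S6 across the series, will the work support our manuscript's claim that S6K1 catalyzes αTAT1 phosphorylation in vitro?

The claim is that S6K1 itself transfers phosphate to αTAT1, so I first wonder whether radiolabeled ATP could mark the protein some other way. Noncovalently bound nucleotide should come off during denaturing electrophoresis. Chemical labeling, or a kinase contaminating the αTAT1 preparation, would show up with αTAT1 alone. S6K1 may label itself, but the proteins separate well, and the kinase-only lane would reveal any labeled material migrating at the αTAT1 position.

Preactivation raises another possibility, since an activating kinase could accompany S6K1 and make labeling depend on that preparation. The inhibitor series addresses this. A contaminant acting directly on αTAT1 should keep working as S6K1 is inhibited, so αTAT1 labeling would persist while S6 labeling fell. PF-4708671 can inhibit some related kinases at higher concentrations, but a parallel decline would require a contaminant that is present, accepts αTAT1 and has much the same sensitivity as S6K1. With purified proteins, I find that remote.

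Could the inhibitor or its solvent reduce the signal for an unrelated reason? The DMSO reaction accounts for the solvent, and the stained gels would expose loss or degradation of αTAT1. An effect of the compound on αTAT1 itself would not explain the matching response of S6.

There is also αTAT1's own enzymatic activity, which might conceivably modify the kinase. Acetylation requires acetyl-CoA, however, and none is supplied. Even if a trace carried over and altered S6K1 activity, it could not account for radioactive phosphate on αTAT1 without a phosphorylation step. Whether that step also occurs in cells lies outside the stated claim.

I am confident that the predicted pattern, reproduced in triplicate, would support the statement that S6K1 catalyzes αTAT1 phosphorylation in vitro. The controls already cover the credible alternatives, so book the session with the design as it stands.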